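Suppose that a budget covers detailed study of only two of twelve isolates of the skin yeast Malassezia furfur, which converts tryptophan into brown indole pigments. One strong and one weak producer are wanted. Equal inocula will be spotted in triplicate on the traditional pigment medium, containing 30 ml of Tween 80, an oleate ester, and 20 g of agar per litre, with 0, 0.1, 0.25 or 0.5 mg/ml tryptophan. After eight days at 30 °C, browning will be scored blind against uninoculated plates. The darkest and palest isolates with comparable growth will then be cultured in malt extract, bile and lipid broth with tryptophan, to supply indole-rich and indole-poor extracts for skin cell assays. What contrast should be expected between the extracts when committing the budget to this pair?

Browning could simply reflect how much yeast has grown, but equal inocula and selection among isolates with comparable growth largely deal with that. Spontaneous discolouration is covered by the uninoculated plates, while the zero-tryptophan plates reveal unrelated colour. With triplicates and blind scoring, I would trust the extremes as a description of behaviour on this agar.

What matters next is whether that behaviour carries into the broth. Tween 80 supplies carbon but no nitrogen, and agar contributes only traces, so tryptophan is essentially the sole nitrogen source. Removing its amino group yields indolepyruvate, which reacts onward to form pigments and other indoles. The plate therefore ranks isolates while they must draw on tryptophan to grow. Even the highest dose is only about 2.5 mM, so the whole series remains nitrogen-poor.

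Malt extract and bile bring other nitrogen compounds, along with sugars and a different lipid supply. Other amino acids can compete for uptake and transamination, and the need to strip nitrogen from tryptophan falls. A dark isolate could make much less pigment there. Meanwhile, a pale isolate that merely copes poorly with the minimal medium could convert plenty of tryptophan once well fed. I have no reason to assume all twelve will shift in proportion.

Colour is also an incomplete measure of what the skin cells will receive. Indoleacetic acid and indole-3-aldehyde are nearly colourless, and potent aryl hydrocarbon receptor ligands can act at concentrations too low to see. Pale agar consequently need not mean an indole-poor extract.

I would not budget on a dependable rich versus poor contrast. There is a serious risk that the extracts will be similar, or even reversed, although I cannot predict which. Before committing, I would grow all twelve in small volumes of the actual production broth and compare their extracted indoles by HPLC against an uninoculated broth extract. The pair should be chosen from those measurements, using the same extraction intended for the cell assays.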